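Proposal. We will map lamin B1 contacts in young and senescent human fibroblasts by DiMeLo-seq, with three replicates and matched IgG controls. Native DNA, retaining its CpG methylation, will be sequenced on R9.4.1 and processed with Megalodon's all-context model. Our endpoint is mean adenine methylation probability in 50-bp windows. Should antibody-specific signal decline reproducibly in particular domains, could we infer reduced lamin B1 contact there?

Review. Two modifications will contribute to one signal, which can mislead a classifier, probably by presenting unfamiliar combinations. With this model, the casualty is CpG calling beside 6mA. A project needing those calls should obtain them from Nanopolish or nanoHiMe and score 6mA separately.

This proposal's endpoint, though, uses only the adenine output, averaged over about 50 bp. Megalodon remains accurate for that purpose even when the DNA also carries CpG methylation, so no conclusion rests on its weak output. I support the analysis as written. Average the probabilities per window, set the threshold against IgG as usual, and compare the replicates. A reproducible decline would support reduced lamin B1 contact in those domains.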